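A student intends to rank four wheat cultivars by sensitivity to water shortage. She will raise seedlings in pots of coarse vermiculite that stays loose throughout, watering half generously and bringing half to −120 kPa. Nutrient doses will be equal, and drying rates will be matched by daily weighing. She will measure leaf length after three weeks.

**When can a pot screen confuse water shortage with another stress?**
It can when drying hardens the medium. Loamy sand can roughly triple its penetration resistance, reaching levels that stunt even wheat with plentiful water and nitrate.

**Does she need a control for that?**
She does not, because her vermiculite remains loose. She has also taken care of nutrients and drying rates.

**How should she rank the cultivars?**
She should divide each cultivar's mean dry-treatment leaf length by its watered mean, and call the one with the smallest ratio most sensitive.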